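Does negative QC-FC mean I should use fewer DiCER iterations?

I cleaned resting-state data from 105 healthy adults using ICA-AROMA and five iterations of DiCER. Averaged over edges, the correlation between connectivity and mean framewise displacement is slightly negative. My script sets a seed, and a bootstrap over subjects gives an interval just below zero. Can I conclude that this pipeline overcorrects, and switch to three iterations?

You can't tell yet, because another seed might give you a positive value. AROMA's ICA finds different components from different starts, and DiCER compounds those differences by fitting whatever remains. A hundred subjects won't wash this out. Allow for a spread on the order of 0.1, although evidence is sparse and yours needs measuring. Your fixed seed preserves one arbitrary outcome, and your bootstrap only resamples that outcome.

Go back to the inputs to AROMA and launch about ten passes over the cohort, noting a new seed for each. Make sure caching hasn't handed you identical components. In each pass, recompute the tissue signals, DiCER, filtering and connectivity. Repeating DiCER alone would miss the source of the variation.

Get the signed mean and median absolute QC-FC per pass, then quote their averages and extremes. Don't average the connectomes first, since that tests a different pipeline. If the signed range straddles zero, your negative sign depends on the run.

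Do this for one through five iterations, checking distance dependence and retained signal before choosing.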